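Time-domain NMR is meant to tell how much of a fat is in each crystal form. I read that assigning one decay function to each form reports α crystals that are absent, probably because the α term soaks up what another function cannot describe. My general note is that a rigid mistake resurfaces in the flexible terms.

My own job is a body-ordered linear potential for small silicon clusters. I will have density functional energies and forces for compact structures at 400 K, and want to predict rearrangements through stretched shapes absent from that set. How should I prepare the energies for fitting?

My rigid piece will be the one-body energy, and my flexible terms the interactions, which disappear at separation. Using the training mean would make silicon vapour as stable as a cluster. In small molecules, that choice can replace an unsampled barrier with a drop, probably for want of a binding well. For clusters it is only a suspicion, but I could end up reporting spuriously easy rearrangements.

The NMR remedy adds flexibility, whereas I need the right constant, because it can shape the surface beyond my data. I'll calculate an isolated triplet silicon atom with the training settings, fix the one-body term there, and fit energies and forces with no intercept. Centring may test slightly better, so I'll compare both versions against reference calculations along a stretched path.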